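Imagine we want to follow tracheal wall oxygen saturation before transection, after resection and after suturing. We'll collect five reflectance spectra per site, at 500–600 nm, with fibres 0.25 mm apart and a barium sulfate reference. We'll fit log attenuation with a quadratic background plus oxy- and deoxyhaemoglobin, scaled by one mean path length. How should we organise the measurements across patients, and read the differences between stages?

Patients will differ in baseline saturation, so we want each to serve as their own control, measured at matching sites with light probe contact and steady ventilation. Our five spectra describe repeatability at one site, while the patient is the independent unit.

Surgery may also change how much blood the wall contains. Could that masquerade as a change in saturation? More blood increases both fitted haemoglobin terms, whereas oxygenation changes the shape from one broad band near 555 nm to two near 542 and 577 nm. Saturation is oxyhaemoglobin divided by the total, so the amount of blood and the common path length cancel. With fibres only 0.25 mm apart, the path is short, and ordinary changes in blood content should distort that shape little.

We should therefore average the five fitted saturations per site and stage, calculate changes within each patient, and report their means and confidence intervals across patients. A consistent fall after resection indicates poorer local oxygenation, and a rise towards baseline after suturing indicates recovery.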